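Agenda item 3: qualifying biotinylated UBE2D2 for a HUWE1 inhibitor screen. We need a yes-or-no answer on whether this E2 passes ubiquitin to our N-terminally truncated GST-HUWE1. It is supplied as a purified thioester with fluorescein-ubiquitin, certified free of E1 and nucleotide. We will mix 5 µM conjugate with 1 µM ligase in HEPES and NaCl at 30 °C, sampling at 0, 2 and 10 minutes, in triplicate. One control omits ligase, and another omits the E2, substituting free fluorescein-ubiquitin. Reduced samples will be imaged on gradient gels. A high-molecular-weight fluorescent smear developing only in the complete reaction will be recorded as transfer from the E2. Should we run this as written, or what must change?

Your precharged conjugate makes the source of any attached ubiquitin easy to trace. Without E1 or nucleotide, free ubiquitin cannot be activated, so the E2 thioester is the only available donor. Hydrolysis will consume some of it, but that yields fluorescent monomer at the bottom of the gel, far from your readout.

Reduction deserves a thought, because HUWE1 is a HECT ligase and its own ubiquitin thioester will be lost in the sample buffer. You are scoring the downstream isopeptide products, however, and those survive. HUWE1 constructs retaining the C-terminal catalytic domain readily ubiquitinate themselves with UBE2D enzymes, and GST supplies further lysines. Reduction also usefully removes the starting conjugate band. Although each E2 can discharge only once, you have five ubiquitins per ligase, enough for multiple additions, and micromolar fluorescein leaves ample sensitivity within ten minutes.

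Could the smear arise some other way? E2 self-modification would appear without ligase, while fluorescent aggregates or ubiquitin sticking to HUWE1 should be dispersed by denaturation or show up in the free-ubiquitin control. Direct discharge onto ligase lysines is conceivable, and a catalytic cysteine mutant would distinguish it, but that route should be slow beside normal HECT transfer. It is an unlikely source of a substantial smear this quickly, so the mutant would add little to this qualification.

The biotin or fluorescein might hinder transfer, but the performance of the labeled reagent is precisely what you want to learn. HEPES and NaCl introduce no meaningful competing nucleophile, and the transfer needs neither ATP nor magnesium. Your zero point and triplicates will establish whether the signal develops reproducibly.

Run it as written. I am confident that a high-molecular-weight fluorescent smear developing only in the complete reaction can be recorded as ubiquitin transfer from the biotinylated UBE2D2 to your GST-HUWE1.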